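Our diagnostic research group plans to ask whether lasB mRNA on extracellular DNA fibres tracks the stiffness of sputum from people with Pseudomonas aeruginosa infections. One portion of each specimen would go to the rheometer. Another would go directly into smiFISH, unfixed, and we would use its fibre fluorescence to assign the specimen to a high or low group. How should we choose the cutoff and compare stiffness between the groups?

The detail that matters is that your imaging portions would be probed with their DNA intact. Infected sputum containing fibres gives some lasB signal that way, so the images would look credible. However, partial DNase I digestion raises the intensity more than tenfold. Your groups would rest on a small fraction of the obtainable signal, so fix the measurement before choosing a cutoff.

1. Set aside the rheometry portion first and keep it free of enzyme, because cutting DNA changes sputum mechanics. Divide the remainder into a test portion, a sense-probe control and an undigested reference.
2. Treat the test and sense portions with 0.1 mg/mL bovine pancreatic DNase I at 37°C for 30 minutes, then rinse. Fibres are still visible after this dose. Do not increase it for thick specimens, as 0.4 mg/mL dissolves sputum within an hour and wipes out the signal.
3. Transfer the imaging portions to fresh 40% formamide in 1× SSC for 15 minutes at 22°C. Hybridise at 37°C overnight, using primary probes already annealed to fluorescent FLAP oligonucleotides.
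4. Wash, stain for 15 minutes with 2 µM TOTO-1 and acquire all images alike. Base the contrast on fibres instead of dead cells.
5. List specimens without fibres separately. Digestion reveals no lasB in them, and they cannot supply a fibre measurement.
6. Compare antisense with sense labelling for each remaining specimen. Better access to mRNA is the probable reason for the gain, but binding to exposed DNA has not been excluded. Where the two probe sets label similarly, assign no mRNA score.
7. For the rest, calculate mean background-subtracted probe intensity within the fibres, giving one value per specimen.

There is no need to split these values into high and low, which would discard information. Use a rank correlation to relate the stiffness of each untreated portion to the lasB score of its partly digested partner.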